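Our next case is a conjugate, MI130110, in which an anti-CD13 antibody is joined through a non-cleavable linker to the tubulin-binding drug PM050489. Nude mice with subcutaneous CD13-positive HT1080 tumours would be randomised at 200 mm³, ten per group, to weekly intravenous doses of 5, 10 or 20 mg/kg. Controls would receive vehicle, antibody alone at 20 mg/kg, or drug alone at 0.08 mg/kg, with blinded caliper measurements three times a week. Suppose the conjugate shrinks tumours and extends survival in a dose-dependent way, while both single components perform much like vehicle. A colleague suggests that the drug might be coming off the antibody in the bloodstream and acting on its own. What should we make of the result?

The colleague's explanation requires enough active drug to escape in blood to shrink established tumours. A non-cleavable linker makes that difficult, because it normally yields its payload only after the antibody is degraded in lysosomes. If the attachment uses a maleimide, some linker-drug can exchange onto albumin or small thiols, but those products remain tethered or polar and enter cells poorly compared with the parent drug.

The doses help to size the concern. Assuming two to four drugs per antibody and a payload of roughly 600 Da, 5 mg/kg of conjugate carries roughly 0.04 to 0.08 mg/kg of drug, and 20 mg/kg carries roughly 0.16 to 0.32 mg/kg. The inactive free-drug control therefore matches about the entire load of the lowest dose, or a quarter to a half of the highest. Slow release could outperform a rapidly cleared bolus, so the comparison is not absolute, but it would still demand substantial liberation of permeable drug from a linker with no cleavage site. Unconjugated drug left in the preparation at a few percent would fall well below the control dose.

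The antibody also does more than bind CD13. It prolongs the payload's circulation and allows passive accumulation in tumours, where nonspecific uptake could contribute, especially at 20 mg/kg. That route is usually much less efficient than receptor-mediated uptake with a non-cleavable conjugate. Blocking CD13 or recruiting the natural killer cells that nude mice retain cannot account for the effect, since antibody alone is inactive at the top dose.

The result should be taken as real, dose-dependent antitumour activity of the conjugate, most likely through CD13-mediated delivery and intracellular release of the payload. Detachment in the bloodstream is an unlikely explanation. A non-binding conjugate with the same linker and loading, or a CD13-negative tumour, would formally establish antigen dependence, but the efficacy conclusion stands without it.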